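## IV.3 can count FcγRIIb as FcγRIIa

In flow cytometry of fresh human blood, PE-conjugated clone IV.3 binds FcγRIIb on B cells at the saturating concentrations needed to count FcγRIIa. Treating IV.3 as FcγRIIa-specific can therefore overcount FcγRIIa on cells carrying FcγRIIb, and subtracting a fluorescence-minus-one (FMO) background cannot correct this. Results differ between labs, so check it on your own cells.

IV.3 probably recognizes FcγRIIb through its antigen-binding site, but this isn't established, and it could instead bind through its Fc. Either way, pre-treatment with the anti-FcγRIIb clone 2B6 efficiently blocks the B-cell staining and leaves staining of FcγRIIa-rich monocytes unchanged.

## Block FcγRIIb before adding IV.3

Treat the incubation times and the no-wash step as starting points.

1. Add Fc block to cells on ice. Human TruStain FcX preserves specific Fcγ receptor detection.
2. Add unlabeled 2B6 N297Q, the aglycosylated variant, at 10 µg/mL for about 15 minutes.
3. Without washing, add saturating IV.3 for about 20 minutes. Do not dilute IV.3 below saturation to reduce B-cell staining, because that undercounts FcγRIIa.

## Check your cells and IV.3 lot

Prepare three Fc-blocked tubes in duplicate: saturating IV.3, 2B6 followed by IV.3, and an FMO control. Compare B cells, classical monocytes and your target cells.

If 2B6-treated B cells stay above FMO, titrate 2B6 and look for other background. If monocyte staining drops markedly, check the blocker's dose and specificity. Otherwise, keep 2B6 if it lowers the target signal beyond replicate scatter. It is optional if the target is unchanged across several donors.

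This shows whether blocking helps, but not how IV.3 binds.

## Where the block matters

The problem is known for B cells from healthy blood. Its size in other cell types isn't established, nor is its extent with other IV.3 preparations or in activated, tissue or patient cells. Basophils carry abundant FcγRIIb yet bind IV.3 only weakly. That signal persists with 2B6 and is attributed to FcγRIIa.

IV.3 without 2B6 is appropriate for resting classical monocytes, which carry far more FcγRIIa than FcγRIIb, and for cells lacking FcγRIIb, such as platelets. Keep the block for non-classical monocytes, which carry substantial FcγRIIb in some donors. Omit unlabeled 2B6 when measuring FcγRIIb itself, because it would mask the target.

For other cells that may carry FcγRIIb, include 2B6 in every FcγRIIa tube and run the check with your first experiment. Drop it only if it makes no difference for those cells and that IV.3 lot across several donors.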